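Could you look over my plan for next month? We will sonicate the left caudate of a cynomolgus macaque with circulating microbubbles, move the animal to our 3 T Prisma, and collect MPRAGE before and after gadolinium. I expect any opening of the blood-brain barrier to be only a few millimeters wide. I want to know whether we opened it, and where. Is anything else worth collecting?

Your only post-contrast scan is MPRAGE, on which openings in macaque striatum can be hard to see. Add T1-SPACE, a 3D turbo spin echo sequence, at TR 700 ms, TE 6.4 ms and 0.5 mm isotropic resolution. It can show the same leakage as distinct foci, possibly because it darkens flowing blood.

Evidence is thin and varies between labs, so run both for two to four sessions, with matched resolution, similar duration and alternating order. Compare left-versus-right contrast-to-noise, blinded outlines and spurious right-sided foci. Keep MPRAGE unless SPACE wins in both orders.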